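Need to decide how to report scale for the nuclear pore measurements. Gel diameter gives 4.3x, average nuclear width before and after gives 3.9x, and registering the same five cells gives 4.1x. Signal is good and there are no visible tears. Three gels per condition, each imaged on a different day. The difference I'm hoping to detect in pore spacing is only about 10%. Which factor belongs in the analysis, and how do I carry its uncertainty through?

Use the registration factor, measured separately for each gel, because it compares the same structures before and after. Gel diameter can overstate cellular expansion, and average nuclear width is sensitive to shape and sampling. Register on nuclear landmarks with a similarity transform, since nuclei can expand differently from cytoplasm. Your three estimates span about 10%, but they measure different things, so don't average them or use their range as the error.

Divide each gel's mean spacing by its own factor. Its relative uncertainty is the square root of the summed squared relative standard errors of spacing and factor. For example, 2% on each gives 2.8%. Scale error is shared by every pore in a gel, so counting more pores won't reduce it.

Compare conditions using the three corrected gel means each, reporting the difference with a 95% confidence interval. Their scatter already includes random calibration error, so don't add it twice. Any scale bias common to both conditions cancels in their ratio.

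Three gels will reliably detect 10% only if the between-gel standard deviation is about 3% or less. At 5%, plan on five or six per condition, imaging the conditions in pairs on the same day. If existing gels lack pre-expansion images, use 4.1x provisionally and check whether the result survives rescaling by each gel's diameter.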